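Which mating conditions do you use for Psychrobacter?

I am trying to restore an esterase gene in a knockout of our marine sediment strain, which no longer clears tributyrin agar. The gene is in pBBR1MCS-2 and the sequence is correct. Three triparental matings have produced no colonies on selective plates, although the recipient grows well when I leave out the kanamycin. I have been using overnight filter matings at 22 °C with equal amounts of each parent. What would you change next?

The usual response is to vary ratios, temperature and mating time, but those only improve delivery. If the recipient cannot replicate the plasmid, no mating protocol will give true transconjugants. That can happen with pBBR1MCS-2 in Psychrobacter, broad host range notwithstanding.

Change the replicon first. Request pPS-BR, which has a native Psychrobacter replicon and can be moved by triparental mating. You can also add a Psychrobacter plasmid's origin and replication gene, promoter included, to your empty backbone.

Then set up matched matings of the empty shuttle and empty pBBR1MCS-2 into the knockout, scoring transconjugants per recipient. Include both, because experience differs among labs and plain pBBR1MCS-2 can complement in at least one strain.

- If only the shuttle works, suspect replication and switch.
- If both work, look at your insert or original donor.
- If neither works, verify transfer into a permissive host, then investigate selection, restriction and other replicons.

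Before moving the esterase over, reisolate intact vector from purified colonies and check what proportion stay resistant after unselected growth as long as your tributyrin assay.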